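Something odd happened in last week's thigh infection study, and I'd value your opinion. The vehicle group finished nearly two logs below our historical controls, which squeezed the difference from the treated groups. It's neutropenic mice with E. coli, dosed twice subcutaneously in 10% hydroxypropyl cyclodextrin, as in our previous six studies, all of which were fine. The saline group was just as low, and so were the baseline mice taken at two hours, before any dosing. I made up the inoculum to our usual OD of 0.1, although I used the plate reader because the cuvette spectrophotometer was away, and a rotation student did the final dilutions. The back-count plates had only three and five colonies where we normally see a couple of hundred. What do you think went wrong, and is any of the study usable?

The mice almost certainly received too few bacteria, most likely through a dilution error. Your back-counts are about 50-fold low, or 1.7 logs, which matches the shortfall in the thighs. The low baseline and saline groups clear the cyclodextrin.

An extra 1:10 step or two, or a pipette set to the wrong volume, could explain it, so ask the student to walk you through the tubes and volumes they used. The plate reader is the other suspect. Its shorter light path alone would have made your suspension too dense, but if the blank wasn't subtracted, the plate and medium could account for much of a 0.1 reading.

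To tell them apart, check the saved reader file for blank subtraction. Then make one suspension exactly as you did last week and another using the cuvette instrument, and dilute and plate both yourself. If both give roughly normal counts, the dilutions were at fault. Should both be low, streak a fresh culture from the freezer and check your diluent and agar.

The study is usable only as supporting, low-inoculum data. All groups shared the inoculum, so comparisons within it hold, provided the controls grew convincingly from baseline, ideally by at least a log. Use the two-hour thigh counts as your starting burden, since three and five colonies give only a rough estimate. Drugs can look more potent against a small inoculum, and counts at the detection limit will understate the kill, so I wouldn't pool it with the other six or use it for stasis doses or PK/PD targets. Any tolerability observations are still useful.

For the repeat, use the cuvette instrument or a blanked plate reading calibrated against CFU, write out the dilution volumes, and have someone check them. Plate the starting suspension as well as the final inoculum, before and after injecting, so that you can locate any future discrepancy.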